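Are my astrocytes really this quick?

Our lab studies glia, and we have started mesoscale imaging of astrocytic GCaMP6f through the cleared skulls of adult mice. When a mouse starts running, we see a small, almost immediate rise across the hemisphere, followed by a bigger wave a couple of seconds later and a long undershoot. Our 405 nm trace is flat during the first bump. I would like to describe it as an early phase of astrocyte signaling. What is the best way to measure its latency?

Find out whether the bump needs GCaMP before you time it. With the skull in place, a mouse carrying only GFP can show a prompt increase at running onset and then a slow decrease. That could account for both your bump and your undershoot, even if the big wave is real.

The reason is that blood absorbs light in both directions, so the picture brightens whenever blood leaves the path. Quick narrowing of overlying vessels is the suspected trigger, though nobody should treat that as settled. Your flat violet trace cannot exclude it, because that wavelength has different absorption and samples different depths.

Here is what I would do.

1. Express GFP alone in astrocytes, and copy your surgery, microscope settings, running task and any drugs. This is the essential experiment. Blood effects can be a few percent ΔF/F, but you need their size on your rig.

2. Give both cohorts exactly the same correction and compute (F − F0)/F0, using stationary fluorescence as F0. Compare them area by area, aligned to starts of similar speed.

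3. Look at the GFP trace during the bump and the undershoot. If both periods are flat, your correction is reasonable. The warning about 405 nm comes from a single lab's controls, so it may work for you. Check any correction fitted to GFP data in mice you did not fit.

4. Subtract GFP from GCaMP, and bootstrap animals first and starts second. Measure latency only where the difference is clearly positive, since mismatched brightness and background can leave small remainders.

5. If you can, repeat both cohorts with glass replacing the bone. Expect most of the fast artifact to go and the slow decline to stay, so an undershoot under glass does not prove that calcium fell.

6. Confirm the early phase in individual cells with two-photon imaging, and match movement when comparing conditions.

Meanwhile, call it an early fluorescence increase whose astrocytic contribution is unresolved.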